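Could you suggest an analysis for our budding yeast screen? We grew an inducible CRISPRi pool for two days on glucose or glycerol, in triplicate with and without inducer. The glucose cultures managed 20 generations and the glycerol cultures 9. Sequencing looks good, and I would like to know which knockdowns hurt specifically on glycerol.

Guide depletion need not grow in proportion to generations, so per-generation scores can invent glycerol hits. Plot glucose against glycerol log2 fold changes. A straight slope of 20/9 permits simple scaling. Otherwise, calculate each strain's doublings, n = m + log2((x + 0.5)/b), from culture generations m, induced abundance x and uninduced baseline b, both in counts per million. Normalize all induced columns together with limma's cyclic LOESS, giving n*. Convert back using b × 2^(n* − m), rescale to original depth and round. Replot before testing DESeq2 interactions: a slope near one calls for an induction indicator instead of generations.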